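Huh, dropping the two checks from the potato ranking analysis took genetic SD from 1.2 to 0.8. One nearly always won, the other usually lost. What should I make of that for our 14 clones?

That drop is what you'd expect. Your checks sit at opposite extremes, so they supplied much of the spread, and removing them took the variance from 1.44 to 0.64. The 0.8 is the relevant figure for your 14 clones. Assuming it is in residual SD units, there is still useful variation to select on: the better of a typical pair would win roughly 70% of comparisons.

- Keep the checks in the data, but fit them as fixed effects with the clones random. Their comparisons help link the clones without inflating the genetic variance.
- Treat 0.8 as approximate. With only 14 clones it will have a wide interval, so report a profile likelihood or bootstrap interval alongside it.
- Use the clone-only variance for heritability and expected gain, since 1.2 would overpromise.
- Don't read much into the checks' exact scores, because rankings say little about how far ahead a near-constant winner is.

The clone order should barely change between runs. If it does, see whether dropping the checks also discarded whole farms.

For advancement decisions, the bigger news is that probably none of the clones beats your best check on this trait. Look at the top few head to head against it, and at what else they offer.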